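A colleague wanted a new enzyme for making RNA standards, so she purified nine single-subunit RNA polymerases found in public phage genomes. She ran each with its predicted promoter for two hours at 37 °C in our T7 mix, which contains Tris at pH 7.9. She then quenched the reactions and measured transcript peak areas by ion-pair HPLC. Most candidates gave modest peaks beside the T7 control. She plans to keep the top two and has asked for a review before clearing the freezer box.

She should keep all nine until she has run them at pH 6.5. HPLC faithfully measures the RNA made, but every reaction took place in a buffer chosen for T7. Some phage polymerases peak sharply in mild acid, and that buffer can understate their output about two- to sixfold. Even pH 7.0 can miss most of the gain.

The repeat should compare 40 mM MES at pH 6.5 with 40 mM HEPES at 7.5, adding 6.0 and 8.0 if instrument time allows. Acidifying the existing mix will not do, because Tris buffers poorly below 7. She should measure pH at 37 °C with NTPs and magnesium present.

Anything weak but active then deserves half-unit steps from pH 6 to 9. She can rank candidates by dividing each one's best blank-subtracted peak area by T7's best, and confirm the leaders by purified mass and a denaturing gel at the length of her standards.

Evidence for acidic optima is thin, so only the repeat will show whether her enzymes have them.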